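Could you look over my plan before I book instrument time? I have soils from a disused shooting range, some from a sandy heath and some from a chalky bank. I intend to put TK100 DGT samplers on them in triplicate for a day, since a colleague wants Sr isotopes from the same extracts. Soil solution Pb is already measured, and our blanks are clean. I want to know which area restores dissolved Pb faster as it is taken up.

Add Chelex samplers to every soil, and let those decide the ranking. TK100 gives up protons as it binds cations, which probably strips Pb from the adjacent soil. Its readings can be about three to ten times those of Chelex. Your sand is likely to buffer least, so it could come first simply because the sampler disturbs it most. Triplicates and blanks will not reveal this, and chalk does not guarantee protection.

Match moisture, temperature and time between the resins. Convert each bound mass M to cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D is the diffusion coefficient, A is window area and t is time. Divide by soil solution Pb to get R. A Chelex value around 0.2 means limited resupply, and higher values mean better replenishment.

Wherever you have only TK100, call its R an upper bound, even if it is below 1. The acid explanation is still an inference, which you can test by comparing pH at the sampler face and in bulk soil. Your colleague should still use the TK100 extracts for Sr isotopes.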